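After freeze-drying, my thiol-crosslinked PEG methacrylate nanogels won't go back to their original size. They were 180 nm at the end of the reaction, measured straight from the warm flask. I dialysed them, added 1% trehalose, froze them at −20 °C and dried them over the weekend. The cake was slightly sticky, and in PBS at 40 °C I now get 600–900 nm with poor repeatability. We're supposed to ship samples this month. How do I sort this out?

Most likely the cake collapsed during drying and let the particles fuse. Freeze-concentrated trehalose only becomes glassy below about −30 °C, so −20 °C is too warm, and 1% gives little protection.

First check that you had nanogels, though, since uncrosslinked aggregates can also measure 180 nm while warm. Cool undried material in water well below its cloud point. Nanogels swell, whereas aggregates dissolve and scattering falls to near background. If yours dissolve and you used thiol-acrylate addition in water, remake them by dripping polymer, dithiol and amine together from THF into 70 °C water in a fume hood, then holding for two hours. This may trap the reagents inside better, but repeat the cooling check.

Check the measurement too, because PBS lowers the transition temperature of thermoresponsive PEG methacrylates and can aggregate good particles at 40 °C. Compare dried and undried dialysed material in water and PBS, at 20 and 40 °C. If both fail only in warm PBS, salt and heat are responsible. If only the dried material fails, it is the drying. If undried material is large even in warm water, look at the dialysis.

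For the next run, try 5% and 10% trehalose with 1 to 5 mg/mL nanogel, filled under 1 cm deep. Freeze in liquid nitrogen or at −80 °C, dry at 0.1 mbar or less with the product near −35 °C, then finish at 20 °C for six hours and seal promptly. Rehydrate in cold water for an hour before adding concentrated PBS.

If aggregates persist, leftover thiols may be linking particles. Check with Ellman's reagent and cap them with N-ethylmaleimide before dialysis, provided you don't need them later.

To protect your deadline, keep half the next batch liquid. If its size holds for a week refrigerated, ship that on cold packs without freezing.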